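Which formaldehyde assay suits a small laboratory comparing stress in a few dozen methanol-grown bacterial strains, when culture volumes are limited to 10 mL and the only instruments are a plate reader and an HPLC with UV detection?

Use your plate reader, with Nash for medium and Purpald for cells. Measure both, because a strain can release extra formaldehyde while staying normal inside.

For Nash, mix 100 µL of supernatant with 100 µL of fresh reagent (2 M ammonium acetate, 50 mM acetic acid, 20 mM acetylacetone), seal, heat at 60 °C for 10 minutes, cool and read at 412 nm. Run standards from about 10 to 500 µM in your methanol medium, plus uninoculated blanks.

For Purpald, bead-beat the drained pellet from 5 mL (OD 0.2 or above) in a little cold buffer and spin. Incubate 50 µL with 50 µL of 34 mM Purpald in NaOH for 20 minutes, add a fixed volume of 33 mM periodate and read at 550 nm against standards. Normalize to total cell volume.

Sample three cultures per strain at matched ODs, and chill and spin immediately, because cells consume formaldehyde quickly. Avoid Tris, which binds it. Record growth and viable counts too.

If Nash readings fall below about 10 µM or pigments interfere, derivatize with acidic DNPH and use HPLC on C18 with acetonitrile and water at 360 nm. It is more sensitive, but slower and needs careful reagent blanks.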